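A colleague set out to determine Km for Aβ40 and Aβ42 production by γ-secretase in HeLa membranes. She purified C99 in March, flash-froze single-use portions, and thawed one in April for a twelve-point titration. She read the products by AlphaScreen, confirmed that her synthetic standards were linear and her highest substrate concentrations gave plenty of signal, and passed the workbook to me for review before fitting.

The main change I recommend is to repeat the titration with C99 used immediately after purification. Stored substrate can remain very active at saturation yet produce scatter, lags or steps at low concentrations, especially after more than a week at −80°C. Aggregates containing Aβ probably bridge the beads and inflate weak signals. Neither of her checks would catch this, because the plateau survives and synthetic peptide does not mimic the artifact.

The repeat should go as follows.

1. While purifying C99, solubilize the membranes in freshly made 1% CHAPSO, dilute, and preincubate for two to three hours at 37°C.
2. Elute, neutralize and quantify the substrate, then start all reactions straight away at 0.25% CHAPSO.
3. Use an incubation chosen from a time course, allowing for initial lags of about 10 minutes for Aβ40 and 30 for Aβ42. Read promptly, since aggregation grows with time.
4. Dilute samples to below 5 nM C99, which otherwise competes for the N-terminal antibody, and match the standards. If Aβ drops below the linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 concentration.
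5. Serially dilute real reactions, especially the low-substrate ones. Calculated Aβ multiplied by dilution factor must be constant within replicate error. If no range passes, start again with fresh C99, because more replicates cannot remove bias.
6. Fit validated rates to v = Vmax[S]/(Km + [S]). Report an apparent Km for each product, since the Aβ40 share falls as substrate rises. Do not call a lag or step cooperativity unless it recurs with fresh substrate.

The storage effect rests on qualitative observations from one laboratory, and the size and direction of any Km error are unknown, so her April data cannot be corrected arithmetically. Her remaining portions may serve for activity checks at saturation, but she should apply step 5 before relying on them.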